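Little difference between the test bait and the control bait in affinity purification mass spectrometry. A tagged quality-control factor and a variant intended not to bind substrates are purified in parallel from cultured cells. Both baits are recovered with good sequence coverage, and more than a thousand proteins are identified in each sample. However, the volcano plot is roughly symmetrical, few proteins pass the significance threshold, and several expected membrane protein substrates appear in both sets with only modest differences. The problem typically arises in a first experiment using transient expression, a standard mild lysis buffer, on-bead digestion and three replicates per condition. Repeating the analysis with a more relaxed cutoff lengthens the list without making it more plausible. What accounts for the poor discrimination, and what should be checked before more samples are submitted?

The likeliest cause is that nonspecific binding is swamping the real interactions. Transient expression produces excess bait, some misfolded or lacking its partners, while mild lysis leaves membrane fragments and exposes hydrophobic proteins that stick to either bait. On-bead digestion then samples everything retained. Detergent can also strip genuine substrates from a hydrophobic binding site, erasing the difference from the other direction. The other main possibility is that the variant still binds, either directly or by associating with the endogenous factor or its cofactors.

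Check the existing data first. Compare bait intensities, since good coverage does not mean equal recovery, and see whether replicates cluster by bait or by preparation day. Inspect known substrates before imputation, which can hide on/off differences, and use a moderated test such as limma. One poor replicate out of three can flatten the result.

Next, run a small pulldown with the test bait, the variant and untagged cells, and blot for two known substrates and an unrelated membrane protein. Signal in the untagged sample indicates bead background. If both baits recover everything, suspect aggregation or incomplete solubilisation. If both recover only the substrates, the variant is probably not a true negative and needs a stronger mutation or expression in knockout cells. Weak substrate recovery with both suggests loss during purification.

For the next attempt, bring expression close to endogenous levels, using five to ten times less plasmid or a stable inducible line. For a cytosolic factor, lyse without detergent. For a membrane factor, try 1% digitonin or GDN. Clear at 100,000 g for 30 minutes, bind for about an hour, wash quickly, and move the beads to a fresh tube before eluting with peptide or protease. If substrates are still lost, try a trapping mutant or crosslinking in cells.

Submit again only when the blot shows a clear difference, ideally fivefold or more, using four biological replicates and including the untagged control.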